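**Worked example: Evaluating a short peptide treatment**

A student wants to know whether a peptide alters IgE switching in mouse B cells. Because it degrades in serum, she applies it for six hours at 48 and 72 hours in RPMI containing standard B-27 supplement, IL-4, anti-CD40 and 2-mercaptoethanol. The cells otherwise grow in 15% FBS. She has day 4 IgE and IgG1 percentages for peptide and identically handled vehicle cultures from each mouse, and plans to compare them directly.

Standard B-27 contains corticosterone. This matters because glucocorticoids in FBS sustain IgE switching, and two six-hour spells in medium lacking them lower IgE while IgG1 stays nearly constant. Unsupplemented RPMI would therefore have needed added steroid.

Here, B-27 already supplies that support and maintains IgE switching through both treatments, in peptide and vehicle cultures alike. The student can proceed as planned. She should subtract the vehicle percentage from the peptide percentage for each mouse and report the average difference, with its uncertainty, for each isotype.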